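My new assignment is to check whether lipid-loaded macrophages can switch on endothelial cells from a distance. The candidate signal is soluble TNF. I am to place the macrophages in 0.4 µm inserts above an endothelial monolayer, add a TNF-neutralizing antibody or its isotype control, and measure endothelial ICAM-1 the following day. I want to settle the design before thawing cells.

Could the membrane hide anything relevant? That worry arises with lipid label, which can pass from neutrophils to dormant colorectal cancer cells in conditioned medium yet go undetected across an insert. My macrophages contain lipid, but I am testing soluble TNF, which diffuses freely through these pores.

I will include empty inserts for baseline and recombinant TNF as a positive control. Increased ICAM-1 beneath macrophages will show that contact is unnecessary, and a reduction specific to the neutralizing antibody will implicate TNF. I will run the insert experiment as assigned.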